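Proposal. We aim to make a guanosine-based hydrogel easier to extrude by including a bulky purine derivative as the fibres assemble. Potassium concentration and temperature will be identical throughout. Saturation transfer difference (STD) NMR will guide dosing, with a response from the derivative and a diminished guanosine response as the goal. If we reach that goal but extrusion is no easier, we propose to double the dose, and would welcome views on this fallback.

Review. Most readers will ask whether potassium varies, since it stabilises these assemblies, but you hold it constant.

My concern is with dosing an inhibitor against something that can use it as a component. Raising the dose makes sense when a finite set of sites is waiting to be filled. A structure that builds itself from solution has no such ceiling, and additional guest may just yield additional structure.

Your derivative might stack into the guanosine fibres. An amino acid hydrogel can behave this way, admitting a larger analogue that still exchanges visibly, and becoming stiffer as gelator STD declines. Slower release of gelator is the probable explanation, though it is only inferred. Your material may differ, but if it doesn't, doubling the dose could make extrusion harder while the spectra appear to improve.

The fallback should be to find where each compound resides, because diminished guanosine STD alone cannot tell you whether stiffness has risen, fallen or held steady. After intensities level off, measure free guanosine by fully relaxed proton NMR against a coaxial standard, with a derivative-free control at the same guanosine concentration. Acquire carbon-13 cross-polarisation magic angle spinning spectra on hydrated samples, since drying would turn dissolved derivative into solid. Broad derivative peaks with less free guanosine would suggest co-assembly. In that event, measure the modulus, and unless it has fallen, switch to an additive that stays in solution and increases free guanosine.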